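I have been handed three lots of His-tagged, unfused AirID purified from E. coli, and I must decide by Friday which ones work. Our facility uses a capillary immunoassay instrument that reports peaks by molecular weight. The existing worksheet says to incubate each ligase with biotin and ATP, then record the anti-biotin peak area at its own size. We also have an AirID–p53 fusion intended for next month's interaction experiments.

What would that peak measure? The enzyme would have to activate biotin and also offer a lysine to receive it. BioID and TurboID do both, but active unfused AirID shows no detectable self-biotinylation on blots. Poor lysine accessibility is one possible reason. Separating the protein in a capillary adds no biotin to it, so this worksheet could make me reject three good lots.

I need to read the signal on a different protein.

First, I will run an anti-His assay to confirm that each lot contains the enzyme and to locate it, at roughly 35 kDa plus the tag.

Second, I will incubate each lot with biotin, ATP and an AviTag substrate large enough to resolve from AirID. A substrate peak clearly above a no-enzyme control will be my evidence of catalysis. Wild-type BirA would pass too, so I cannot yet claim proximity labelling.

Third, I will mix the p53 fusion with MDM2 for one hour at 26 °C, add 500 nM biotin and incubate for three hours with ATP present. The MDM2 peak is the one that counts. The fusion may acquire biotin as well, perhaps on p53.

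Fourth, I will check specificity with free AirID, a non-interacting protein and, if available, a binding inhibitor. Any protein made in extract needs a no-template control for endogenous biotinylated species. I will choose a labelling time that gives a clear partner peak with controls near background.

If only the acceptor substrate is labelled, I will investigate binding, fusion orientation and accessible lysines. If neither target is labelled despite ample enzyme, I will suspect the enzyme, biotin or ATP.

The evidence for absent self-labelling is narrow, and our instrument might detect a trace. I can check that position in the same runs, but Friday's decision will rest on the substrate peak.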